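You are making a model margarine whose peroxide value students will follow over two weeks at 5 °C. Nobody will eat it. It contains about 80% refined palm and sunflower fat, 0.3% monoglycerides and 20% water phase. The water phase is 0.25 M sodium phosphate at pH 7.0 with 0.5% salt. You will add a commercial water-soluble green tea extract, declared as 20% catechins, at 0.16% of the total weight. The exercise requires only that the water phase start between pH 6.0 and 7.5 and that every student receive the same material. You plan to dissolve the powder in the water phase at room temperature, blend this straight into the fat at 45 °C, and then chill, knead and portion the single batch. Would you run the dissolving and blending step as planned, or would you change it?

All of the extract goes into a fifth of the product, so 0.16% overall means 0.8% in the water phase, or about 8 grams per litre. Only 1.6 grams of that is declared catechins. That amount should dissolve easily, and catechins are too weakly acidic to trouble the buffer. The other 6.4 grams are unspecified. They are probably carrier and other tea solids, but a commercial powder could contain an acid to stabilize it.

Could that take me below pH 6.0? As a severe case, I can treat the whole remainder as citric acid, which gives about 33 millimoles per litre and at most 100 millimoles of protons. With an effective pKa near 6.8, my phosphate contains roughly 150 millimoles per litre of the basic form and 100 of the acidic form. Converting 100 leaves a ratio of 50 to 200, or a pH near 6.2. Even that implausibly acidic powder stays within the range, and a realistic one would move the pH much less.

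Catechins do oxidize at neutral pH, faster when warm, so the solution may darken and lose some antioxidant activity. However, it goes straight into the fat and is then chilled, which keeps the warm exposure short. Further changes during storage may influence the peroxide curve, but the exercise promises neither a particular catechin concentration nor a particular rate of oxidation. Whatever is lost during blending is lost for every student alike.

Uneven portions would matter more. At 45 °C an ordinary palm and sunflower blend is liquid, the monoglycerides help disperse the water, and chilling traps the droplets among fat crystals. Dissolving the powder beforehand avoids concentrated specks, and kneading one batch before dividing it evens out what variation remains. Some sodium phosphate could crystallize in the cold, but that would come after the starting condition has been met and would affect all portions similarly.

I am confident that both requirements will be met, so I would dissolve and blend exactly as planned.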